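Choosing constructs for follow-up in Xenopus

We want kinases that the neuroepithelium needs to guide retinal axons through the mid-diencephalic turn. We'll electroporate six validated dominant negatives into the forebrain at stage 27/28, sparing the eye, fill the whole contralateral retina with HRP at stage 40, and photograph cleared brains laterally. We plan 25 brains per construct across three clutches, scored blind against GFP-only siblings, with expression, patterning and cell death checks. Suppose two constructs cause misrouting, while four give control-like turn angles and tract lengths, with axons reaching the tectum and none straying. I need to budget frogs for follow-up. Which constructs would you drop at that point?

It depends on which failures could produce a normal-looking photograph. An inactive construct could, but yours are validated and you are checking expression. Timing is also reasonable, since protein made after electroporation at stage 27/28 should be present when the first axons reach the turn. A brief delay might have resolved by stage 40, but I wouldn't spend scarce frogs on a defect that corrects itself. And 25 brains across three clutches, scored blind, should reveal any substantial change in angle.

The harder case is axons that stop at the turn. A whole-retina fill is excellent for showing misrouting, because even a few strays stand out against unlabelled brain. A stalled axon stays inside the bundle, with its tip buried among the labelled fibres running past it. Tract length then comes from the axons that went furthest, and turn angle from those that turned successfully. Both could look normal with a sizeable fraction of the projection stuck.

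That matters here because electroporation is mosaic. Some growth cones will meet expressing neuroepithelium while others cross normal cells, so partial failure is a plausible outcome even for an essential kinase. If the kinase helps supply a signal that lets axons advance beyond the turn, you could get a correctly shaped tract that simply thins there. Your patterning and cell death checks would not detect this, yet it is a phenotype you want.

I would therefore drop none of the four on those scores alone. In the brains you already have, measure tract width and, where the HRP product is unsaturated, staining just beyond the turn relative to just before it. That ratio largely cancels differences in filling, and the GFP siblings give you the normal taper. Budget for the two hits with a reserve for one more, then drop each construct whose ratio matches controls. Most of the four will probably go, but hidden stalling is a real enough risk to justify a measurement that costs no animals.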